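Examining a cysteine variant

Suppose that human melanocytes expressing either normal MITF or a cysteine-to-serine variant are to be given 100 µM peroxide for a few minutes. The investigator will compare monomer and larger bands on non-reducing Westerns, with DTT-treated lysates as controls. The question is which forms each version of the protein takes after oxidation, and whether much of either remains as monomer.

The monomer band alone cannot settle this. Peroxide almost removes that band for normal MITF, yet when reduction follows separation, most of the detected protein proves to have migrated at about monomer size. The reduced lysate is no safeguard, because it merges all the reducible forms before their sizes are recorded.

Examine both versions on diagonal gels. Expose the cells to 100 mM N-ethylmaleimide for 5 minutes, lyse them, and electrophorese 30 µg without reductant through a 4–12% gel at 60 V. Remove the lane and heat it to 65 °C for 15 minutes in 400 µL of 500 mM DTT. Mount it horizontally on a second gel under reducing buffer, apply 80 V and immunoblot. Monomer moves alike in both runs and lies on the diagonal. MITF liberated from a complex moves faster the second time and appears below it.

Two explanations for the discrepancy remain untested: a reversible modification could conceal monomer from the antibody, or poor recovery of complexes could leave residual monomer dominant. Compare the two versions by which spots are present, without converting intensities into fractions of total protein.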